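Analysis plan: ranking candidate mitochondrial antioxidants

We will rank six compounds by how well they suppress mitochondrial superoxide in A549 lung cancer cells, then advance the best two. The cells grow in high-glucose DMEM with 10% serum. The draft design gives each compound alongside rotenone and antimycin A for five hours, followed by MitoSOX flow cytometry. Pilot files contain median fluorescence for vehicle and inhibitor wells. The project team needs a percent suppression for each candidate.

The ranking depends on having a substantial induced signal to suppress. In glycolytic cells with glucose available, hours of rotenone plus antimycin may barely raise MitoSOX, even at high doses. Percent suppression would then be mostly noise. We will therefore plan to give the inhibitors in glucose-free medium, which can produce a large rise that neither treatment gives alone.

1. Keep cells in their usual medium until treatment. Prepare glucose-free DMEM with normal glutamine and cystine. Use dialyzed serum, since 10% ordinary serum contributes about 0.5 mM glucose.
2. Add 0.5 µM rotenone and 100 µM antimycin A. Because that antimycin dose is high, also test 1–10 µM and retain the lowest effective concentration.
3. Rinse cells twice with warm PBS and treat for 4–6 hours.
4. Stain with 5 µM MitoSOX for 30 minutes in glucose-free buffer, wash, and acquire promptly with a compatible viability dye. Reduce MitoSOX if staining is not mitochondrial.
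5. Before screening, run vehicle and inhibitors, each with and without glucose. Findings differ between laboratories, so this will decide whether our cells need withdrawal.
6. Select the shortest exposure that clearly shifts the live-cell median. Cells rich in SLC7A11 can die within 4–6 hours without glucose and may need less time.
7. Confirm that SOD2 overexpression suppresses the induced signal. Cell death will not count as evidence of superoxide.
8. Test all candidates under the selected condition, with controls in the same medium.

Percent suppression will be 100 × (I − C)/(I − V), where I, C and V are the live-cell medians for inhibitors, inhibitors plus candidate, and vehicle. We will rank compounds only when I − V clearly exceeds the variation between replicates.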